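Fewer holes in a lawn of bacteria can persuade a hurried reader that a sanitizer has destroyed the viruses that make them. Yet biguanide sanitizers can gather intact viruses into clumps, and a whole clump leaves just one hole.

Brain researchers can undercount too, when they group neural responses to ask how many quantities are being tracked. Related quantities probably blur into one group. Nothing physically sticks, but again several things are tallied as one.

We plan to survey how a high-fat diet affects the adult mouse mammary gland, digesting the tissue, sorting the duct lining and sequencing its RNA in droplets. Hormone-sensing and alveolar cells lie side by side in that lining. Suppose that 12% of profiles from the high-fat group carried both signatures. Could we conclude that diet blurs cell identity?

That reading equates one record with one individual, although anything left joined gets a single, combined record. A droplet, like a hole in the lawn, may represent several occupants, making ordinary neighbors look like a hybrid.

Exceeding the instrument's advertised rate of two-cell droplets proves little, since that covers only coincidence. Estimates in epithelia reach about 30% even after sorting, probably because neighbors cling together. Before naming a hybrid, average the two ordinary profiles into an artificial pair. If the mixed group correlates with it at 0.99 or more, has extra RNA, lacks its own markers and is flagged by doublet-detection software, set it aside as probable pairs.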